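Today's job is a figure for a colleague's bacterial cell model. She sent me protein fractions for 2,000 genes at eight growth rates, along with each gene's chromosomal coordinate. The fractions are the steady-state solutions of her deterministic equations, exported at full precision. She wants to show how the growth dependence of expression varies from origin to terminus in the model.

Measured expression-versus-growth slopes carry the errors and culture conditions of the study that produced them, often enough to flip their signs. With laboratory proteomes, I would therefore fit several datasets separately and weight their slopes by inverse variance. These numbers, however, are deterministic solutions, and the question concerns only the model that generated them. There is no measurement noise to average away. I'll regress ln(fraction) on growth rate for each gene in her single table, look for curvature, and plot slope against position, labeled as a model prediction.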